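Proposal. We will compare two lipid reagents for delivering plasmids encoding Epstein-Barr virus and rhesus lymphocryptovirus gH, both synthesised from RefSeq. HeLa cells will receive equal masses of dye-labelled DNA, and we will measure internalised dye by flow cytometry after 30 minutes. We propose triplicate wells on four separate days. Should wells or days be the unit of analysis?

Review. These inserts are taken on trust from database entries, so they will inherit any defects, which replication cannot remove. Indeed, the rhesus entry carries a probable assembly error near residue 614, which preserves the reading frame but costs a cysteine and severely reduces expression. A comparison of protein levels would be misleading without a residue-by-residue check against an independent genome.

To distort a result, however, that defect needs a readout that depends on the protein. Yours counts labelled DNA entering cells, before appreciable gH could be made. The rhesus plasmid may later express poorly without changing which reagent delivered more of it.

Keep the plasmids as proposed. Run both reagents each day, average the triplicate wells, and analyse the four days as paired replicates for each plasmid.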